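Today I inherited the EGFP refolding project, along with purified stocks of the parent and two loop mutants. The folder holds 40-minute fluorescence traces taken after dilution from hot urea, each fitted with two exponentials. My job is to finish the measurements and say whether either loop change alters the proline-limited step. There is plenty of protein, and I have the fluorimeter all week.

I first need to know whether all the returning light reports folding. Nobody reduced these stocks, but they could still contain immature protein that refolds and then makes its chromophore. That typically accounts for 10–20% of recovery. Leaving it out of the model should pull the slow folding rate down, while mistaking it for the proline step would make that step look about eight times too slow.

Forty minutes won't settle this. I want about five maturation half-times, which means over three hours at 0.018 min⁻¹, with early points no more than 25 seconds apart.

I'll give each protein 10 minutes at 95 °C in 8 M urea with 1 mM DTT, dilute 100-fold at 25 °C, and correct for bleaching against an undenatured sample. Then I'll repeat with 5 mM dithionite in the denaturant only, using the same aerated refolding buffer. Fitting that trace to A[1 − exp(−kmat·t)] gives me the reoxidation rate. Each mutant needs its own, or I could mistake altered maturation for altered folding.

For the unreduced traces, I'll sum three terms of the form Ai[1 − exp(−ki·t)] and let k3 float. My starting guesses are 1.5 min⁻¹ for direct folding, 0.15 min⁻¹ for the phase conventionally assigned to proline isomerization, and 0.02 min⁻¹ for the tail. If the data don't justify a tail, I'll drop it. If kmat crowds k2, I'll hold k3 at kmat and distrust the amplitudes.

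Where a floating k3 matches kmat within error, I'll draw maturation as its own branch, with unfolded immature protein becoming folded but dark, and then fluorescent. The loop comparison then rests on k2 and the fractions A1/(A1 + A2) and A2/(A1 + A2). I'll quote A3 over the total amplitude as the maturation share and note that my yields omit it. If the rates disagree, I'll look for aggregation or a trapped intermediate.

Even three matches would leave the immature protein an inference, so I'll try an oxygen-free run, which should suppress the tail.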